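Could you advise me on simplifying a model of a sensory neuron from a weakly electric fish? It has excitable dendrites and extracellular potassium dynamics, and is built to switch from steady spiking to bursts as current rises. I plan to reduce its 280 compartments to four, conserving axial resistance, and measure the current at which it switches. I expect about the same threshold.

Check that both patterns still exist before measuring a threshold. Your reduction shortens the tree. Shortening collapse removes tonic firing in a Purkinje model, and neocortical pyramidal models can lose bursts with either undersized or oversized dendritic lengths. For your fish cell, that is a reason to run identical current steps through both versions. If they agree, use your four compartments.

If a pattern vanishes, run two separate searches.

1. Place a long, slender compartment with dendritic channels and passive properties between the soma and the reduced tree. At your own axial resistivity, scan shorter and longer lengths while freezing potassium accumulation and distal densities.
2. Remove that compartment and scan the accumulation rate alone.

Score every firing pattern against the detailed cell. If the second search restores them all, you need no extra compartment. Otherwise, take a successful length from the first and refit accumulation. When neither works, vary both together or merge less aggressively.

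Trust the switching current only from a version that keeps both patterns and follows the original under a perturbation such as sodium-potassium pump block.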